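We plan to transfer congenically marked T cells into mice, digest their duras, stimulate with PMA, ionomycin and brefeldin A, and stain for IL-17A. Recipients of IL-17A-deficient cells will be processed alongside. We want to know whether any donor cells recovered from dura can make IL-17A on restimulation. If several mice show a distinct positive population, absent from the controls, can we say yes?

Best answer: Nonspecific staining would be most people's objection, and your deficient cells deal with it. What made me pause is the strong stimulus applied right after dissociation. Handling can weaken cells, so that an assay sees a reduced and possibly unrepresentative set of survivors. Dura reportedly has poorer viability in this order, which is why stimulating it whole before digestion is advised for measuring frequencies.

To mislead you, though, those losses need a claim that depends on the missing cells, such as a count, a percentage or an absence. You are asking whether any capable cells exist. Death could hide producers, but the live, specifically stained ones you see are producers however many others died.

So that result would support a yes. Digest and stimulate as planned, gate on live donor singlets, and report that the recovered population includes cells able to make IL-17A.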